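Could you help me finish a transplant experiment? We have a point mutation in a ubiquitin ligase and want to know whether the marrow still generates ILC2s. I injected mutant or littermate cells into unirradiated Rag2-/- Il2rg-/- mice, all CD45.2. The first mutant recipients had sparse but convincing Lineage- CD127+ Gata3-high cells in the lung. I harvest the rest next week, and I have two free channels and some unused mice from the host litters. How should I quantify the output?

Give those channels to ST2 and CD25, and harvest the unused mice on the same day. Your host strain can carry its own sparse Lineage- CD127+ lung population, partly Gata3-high, so you might have seen those cells even with a total developmental block. The host cells are missing both maturity markers. They do not turn up in every lab, and your spare animals will show whether you have them.

1. Process untransplanted, wild-type and mutant lungs with one antibody mix and counting beads.

2. Draw an ST2+ CD25+ gate inside Lineage- CD127+ Gata3-high RORγt- cells. Trust it only if untransplanted mice give next to nothing and littermate marrow gives an obvious population.

3. Check each recipient's spleen for B or T cells. Without conditioning, a failed graft could easily pass for a defect.

4. Report mature cells per lung and their frequency. Values well beyond the untransplanted range are evidence of mutant-derived ILC2s.

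5. If you find only marker-negative cells, sort them and genotype the mutation. They could be host, arrested or phenotypically altered cells, so withhold a verdict meanwhile.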